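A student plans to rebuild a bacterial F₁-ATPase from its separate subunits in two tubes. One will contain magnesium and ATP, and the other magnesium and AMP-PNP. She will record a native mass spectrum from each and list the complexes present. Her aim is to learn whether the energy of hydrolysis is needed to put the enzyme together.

**1. Would full rings in the ATP tube alone settle her question?**

No. In spectra of the Acetobacterium woodii enzyme, AMP-PNP yields nothing bigger than α₂β₂γε, yet ADP and ATPγS yield α₃β₃γε. An analogue can thus fail even when hydrolysis is unnecessary. The effect is unexplained and laboratories report differing results, so she must test her own enzyme.

**2. How should she extend the experiment?**

She should run ADP, ATPγS and no-nucleotide tubes beside the original two, using wild type and identical gentle settings. Each sample's nucleotide and magnesium must remain during measurement. She then matches its largest complex to γε plus one, two or three αβ pairs, allowing for tags, charge and detached ε.

**3. What should she do with the outcome?**

Without rings in ATP, she fixes the preparation or settings. Rings missing elsewhere need checking in solution, first on a sizing column that preserves control rings and resolves two-pair complexes. If ADP gives complete rings, she should conclude that assembly can proceed without ATP hydrolysis.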